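Tagged reporter peptides are meant to show whether an enzyme can close a ring in a peptide chain. Yet the enzyme ProcM can leave a FLAG-tagged reporter unclosed, possibly because of the tag's charge, while accepting one with the more neutral HA tag. Residues added for detection become part of the molecule under test.

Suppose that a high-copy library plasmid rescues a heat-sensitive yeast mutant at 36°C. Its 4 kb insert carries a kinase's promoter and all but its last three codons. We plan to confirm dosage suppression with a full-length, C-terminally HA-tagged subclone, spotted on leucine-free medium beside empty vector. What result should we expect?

Both plasmids make an extended protein, and extensions can block normal contacts or create new ones. One gets its tail from the vector, the other from HA. Unlike the peptide's tag, these tails can produce a false positive, so swapping tags is no cure. The subclone may well rescue even if extra normal kinase does nothing.

A tag can mimic a junction's effect, so test the native protein before claiming dosage suppression.

1. Sequence both junctions and translate to the first stop, recording residues lost and gained.
2. Clone the full-length, untagged gene, with its own promoter and 3′ UTR, into the same vector.
3. Spot all four plasmids on the same plates.
4. Accept dosage suppression only if the untagged gene rescues comparably.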